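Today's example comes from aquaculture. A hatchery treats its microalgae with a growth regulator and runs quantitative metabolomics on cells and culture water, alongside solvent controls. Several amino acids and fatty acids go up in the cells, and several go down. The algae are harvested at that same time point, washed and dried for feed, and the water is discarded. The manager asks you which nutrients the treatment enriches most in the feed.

Your first instinct is probably to sort the cellular measurements and take the biggest increases. Let us ask whether anything here should stop you.

When does that instinct let you down? It does so when you are hunting for a metabolite that could be added in place of a drug. The one you want might be leaving the cells, so its level falls, while the spectacular increases are bystanders. You would then keep both directions, inspect the raw medium signals, and favor changes that an inactive relative of the drug fails to produce.

But look at what goes into the feed bag. It is washed cells, and the manager wants to know what they contain. Anything exported has gone down the drain, and a nutrient counts whether or not it plays any part in the regulator's action.

So follow your instinct. Express each nutrient per gram of dry biomass, compare treated and control cultures with a correction for multiple testing, and rank the significant gains. Then confirm the leaders in the finished powder, because drying can degrade some nutrients.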